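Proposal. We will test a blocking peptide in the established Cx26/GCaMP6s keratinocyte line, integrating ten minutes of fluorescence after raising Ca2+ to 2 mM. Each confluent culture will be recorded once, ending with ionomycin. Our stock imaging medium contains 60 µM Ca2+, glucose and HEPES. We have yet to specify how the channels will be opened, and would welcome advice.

Review. Carry-over from earlier stimulation is no concern, as no culture is reused.

Any step that primes a target by deprivation can also impair later events on which the signal depends, provided that the deprivation is severe enough. In this assay, preincubation at 20 µM can erase the delayed wave, possibly intracellular amplification, leaving a brief spike, little area and poor sensitivity.

Your stock medium, however, is at 60 µM, a level at which this line opens its channels and still produces the wave. The ordinary procedure therefore suits you. Equilibrate in that medium, unmodified, for 15 minutes at room temperature, record a 20-second baseline, and add back Ca2+ as proposed.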